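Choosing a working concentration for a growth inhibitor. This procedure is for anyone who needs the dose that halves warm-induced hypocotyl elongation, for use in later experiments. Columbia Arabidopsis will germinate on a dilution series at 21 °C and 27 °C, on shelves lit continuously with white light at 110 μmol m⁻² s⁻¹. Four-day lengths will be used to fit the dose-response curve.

1. Before preparing the series, grow solvent controls at both temperatures, at shelf intensity and at 10 μmol m⁻² s⁻¹. Bright continuous light nearly eliminates the response in seedlings warmed from germination, largely through CRY1. A curve fitted to what remains gives an unreliable dose.

2. Keep the shelf setting if the response is strong, and otherwise use 10. Expect about 150% extra length there, against roughly 20% near 100, which makes a halving much easier to locate.

3. If later work requires bright light, retest in 8-hour days. Alternatively, use continuous light at 100, with four days at 21 °C before half the plates spend four at 27 °C. Both schedules allow strong elongation.

4. At each dose, calculate 100 × (warm length − cool length)/cool length. Keep the absolute lengths too, because the compound may also shorten cool seedlings.

5. Fit the curve only once solvent controls respond strongly. Take the concentration that halves their response, and use it with the same intensity, schedule and day length, since those settings determine the response being inhibited.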